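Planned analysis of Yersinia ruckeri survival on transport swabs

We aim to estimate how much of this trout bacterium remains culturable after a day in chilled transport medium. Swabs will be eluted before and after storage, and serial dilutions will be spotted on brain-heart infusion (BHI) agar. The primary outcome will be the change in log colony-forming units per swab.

The counting medium will be settled first. Another fish bacterium, Edwardsiella ictaluri CIP 81.96, grows as patches on plain BHI agar and as countable colonies with catalase. We cannot presume the same of Yersinia, but such growth would make our outcome incalculable.

One dilution series each from fresh and stored swabs will therefore go onto equally dried, same-batch plates with and without bovine liver catalase (100 U/mL), read overnight and at 48 hours. Matching counts of separate colonies will justify plain agar. If catalase improves separation or recovery for either sample, we will use it throughout.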